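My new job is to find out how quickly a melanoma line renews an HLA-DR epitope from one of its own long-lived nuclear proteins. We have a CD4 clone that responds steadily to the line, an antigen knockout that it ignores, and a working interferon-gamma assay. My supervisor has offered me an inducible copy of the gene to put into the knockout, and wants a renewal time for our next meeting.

Induction could add days of protein accumulation to my estimate, so I will use the cells that already present. Citrate/phosphate at pH 3.1 for 20 minutes on ice can erase class II recognition, as well as class I, from lymphoblastoid cells that then present again. That is unproven for my melanoma line, so I must first confirm survival, near-zero recognition and a response to added peptide. Then I will strip, neutralise, wash and reculture, fixing samples over hours and days. Plotting (stripped − knockout)/(unstripped − knockout) against time will show renewal directly.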